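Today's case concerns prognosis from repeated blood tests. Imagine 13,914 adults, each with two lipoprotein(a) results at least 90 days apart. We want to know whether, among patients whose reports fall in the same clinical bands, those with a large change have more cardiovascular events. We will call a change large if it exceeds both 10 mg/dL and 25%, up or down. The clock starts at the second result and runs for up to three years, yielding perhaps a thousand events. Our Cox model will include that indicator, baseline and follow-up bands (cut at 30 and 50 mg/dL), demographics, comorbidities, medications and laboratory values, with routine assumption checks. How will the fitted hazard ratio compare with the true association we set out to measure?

The target is a comparison between patients with and without a large change whose reports fall in the same bands. Because the indicator and both band terms come from the same two measurements, collinearity or overadjustment is a natural concern. However, the bands do not determine the indicator. A move from 10 to 25 mg/dL is large without crossing a boundary, whereas a move from 28 to 32 crosses one without being large. Only jumps between the lowest and highest bands are necessarily flagged, so plenty of informative comparisons remain.

The overlap mainly costs precision. With a thousand events and, for illustration, a fifth of patients flagged, the standard error of the log hazard ratio would be roughly 0.08. Even doubling the variance would raise it only to about 0.11, without shifting the estimate systematically. Nor is this overadjustment, because holding the bands fixed is part of the question.

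A second concern is that the bands are broad, so flagged and unflagged patients within one band may differ in exact concentration. That would matter for a claim that change predicts events independently of the precise level. For the stated question, any such difference is part of what a large change reveals beyond the reported bands. Entering the two bands separately also only approximates matching on all nine combinations, but appreciable distortion would require a substantial interaction between them, and there is no particular reason to expect one.

The fitted hazard ratio should therefore be close to the true band-adjusted association, with no important systematic inflation or attenuation. Starting the clock at the second result also ensures that the change is known before follow-up begins. The 95% interval should extend by a factor of roughly 1.2 to 1.25 either way, and the estimate should be read as prognostic rather than causal.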